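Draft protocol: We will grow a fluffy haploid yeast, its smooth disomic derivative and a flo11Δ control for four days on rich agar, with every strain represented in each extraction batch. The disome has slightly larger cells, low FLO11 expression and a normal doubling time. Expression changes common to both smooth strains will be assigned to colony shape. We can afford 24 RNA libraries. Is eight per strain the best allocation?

Comments: Batch effects would be the usual concern, but every batch contains every strain.

The allocation depends more on letting a single alteration define what one trait does. Biological parts often have several jobs, and removing a part interrupts them together. Protein engineers meet this when they replace trypsinogen's leading segment with a new cleavage site: yield and activity fall, possibly because the segment also helps folding, and a good site gets the blame.

Here, removing Flo11 flattens the colony but also changes many transcripts, including those of its upstream regulators TEC1 and MGA1, probably by feedback. Your disome is low in FLO11 and may respond similarly for that reason. Eight replicates would only make an inflated estimate of the shape effect more precise.

Losing structure can have little effect on expression, and overlap with flo11Δ alone cannot be assigned to it. Spend some libraries on a fourth genotype.

1. Build cis3Δ in the euploid parent. Confirm smoothness and largely preserved FLO11 expression, trying other structural genes if it stays fluffy.
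2. Allocate six libraries per genotype, splitting each deletion's six between two independent isolates.
3. Normalize without the extra chromosome, and subtract one from its log2 fold changes against the parent.
4. Estimate the morphology effect from the quietest equally smooth mutant, accepting as candidates only changes of similar size in all smooth strains.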